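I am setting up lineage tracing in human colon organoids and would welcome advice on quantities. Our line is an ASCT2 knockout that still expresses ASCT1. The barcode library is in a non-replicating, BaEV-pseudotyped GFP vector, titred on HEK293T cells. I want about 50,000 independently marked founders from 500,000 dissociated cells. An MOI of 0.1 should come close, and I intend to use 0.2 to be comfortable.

You could end up with only tens of founders. That titre reflects ASCT2, and human ASCT1 alone can be a thousandfold less effective for BaEV entry, despite being a listed receptor.

I would repackage the library with VSV-G and titre it on your organoid cells. Otherwise, pilot several BaEV doses on this line, with parental and ASCT1/ASCT2 double-knockout controls, because the estimate comes from limited cell-line evidence. Subtract background to get the positive fraction f. You need at least 50,000/f starting cells, and extra to cover losses. Expanding a few positives cannot restore barcode diversity.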